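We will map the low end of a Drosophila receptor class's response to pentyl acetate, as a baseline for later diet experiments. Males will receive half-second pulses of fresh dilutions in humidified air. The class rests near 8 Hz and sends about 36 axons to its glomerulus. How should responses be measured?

You are seeking a very small effect shared among converging cells. Reading such cells together suppresses their independent variability while preserving what they have in common. Assuming Poisson firing, your noise is 4 Hz, so a 2 Hz rise gives a d′ of 0.5 in one neuron and at most 3 across 36. Electrodes alone could cut the curve short.

Responses missed even in averaged recordings can appear in terminal imaging, probably owing to this pooling. Evidence comes from just one odor-receptor pair, so locate your own limit.

1. Record a spike dose-response curve.
2. Image GCaMP6f across the whole glomerulus, including dilutions below detectable spiking.
3. Average repeats within flies, and verify that signals surpass solvent and rise with dose.
4. Repeat both curves for each diet, since calcium alone cannot establish altered receptor sensitivity.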